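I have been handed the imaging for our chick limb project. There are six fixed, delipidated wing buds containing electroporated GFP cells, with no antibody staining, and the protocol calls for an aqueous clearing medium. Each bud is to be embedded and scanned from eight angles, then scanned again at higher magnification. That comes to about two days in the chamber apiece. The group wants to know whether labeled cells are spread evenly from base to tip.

My last close-ups will come from GFP that has endured eight scans and two days of sitting out. Faint cells could vanish, and I would record an empty patch. Less light would help with the scans, but it would do nothing about the sitting.

I need EDTP at 1% by weight, which should lift the signal and slow both losses. The bottle will say Quadrol, and our EDTA is no substitute. For 200 g, I will weigh 2 g into 198 g of medium and check the refractive index. That mixture goes into the dark soak at 25 °C, the 2% agarose and the chamber, since a plain bath would leach it away. I won't go stronger and risk altering bud size.

I have little firm evidence for chick tissue, so spare slices go first: treated, untreated, and untreated at matched pH. After equilibration I will take baselines, run the full schedule and divide final by initial background-subtracted intensity. A few regions will be imaged only twice to reveal storage fading. Even if retention looks good, I will keep the light low and repeat my first view at the end.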